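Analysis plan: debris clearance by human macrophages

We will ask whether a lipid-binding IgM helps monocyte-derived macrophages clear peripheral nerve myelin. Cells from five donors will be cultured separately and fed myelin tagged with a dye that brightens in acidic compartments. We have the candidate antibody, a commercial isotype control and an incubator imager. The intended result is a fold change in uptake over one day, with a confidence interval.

The primary comparison will be candidate against vehicle. A control IgM can itself depress myelin uptake, so a candidate that does nothing could still beat it. The isotype will serve separately to judge specificity.

1. Every plate will carry candidate (T), isotype (C) and vehicle (V) wells, all containing cells and myelin. Buffers will be matched and preservatives removed. Both antibodies will be used at 20 and 80 µg/mL.
2. The medium will contain 0.5% serum that has not been heat-inactivated, because enhancement may require complement.
3. We will image every two hours for 24 hours, subtract background and integrate each curve.
4. For each donor and dose, we will compute T/V, C/V and T/C. We will calculate 95% intervals from the log ratios across donors, convert them back and report all three. Each antibody's vehicle-normalized dose slope will also be tested against zero.
5. We will declare increased uptake only if the whole T/V interval exceeds 1, and a specific increase only if the T/C interval does too. Should T/C pass alone, stimulation will be recorded as unproven. Because T/C = (T/V)/(C/V), we will then check whether a low C/V accounts for the gap.
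6. Any departure of the isotype from vehicle will prompt a repeat with another nonbinding IgM. We will check whether enhancement weakens under Fc blockade and disappears with unrelated membranes. Cytochalasin D will verify internalization only, since it also stops basal uptake.
7. We will confirm uptake by measuring a myelin protein in lysates from all three groups, recalculating C/V for that readout and duration.

Evidence for suppression is limited to microglial cultures, one laboratory and one control product, and it may not extend to these macrophages. We will therefore apply no preset correction. If our C/V is near 1, the two comparisons will agree.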